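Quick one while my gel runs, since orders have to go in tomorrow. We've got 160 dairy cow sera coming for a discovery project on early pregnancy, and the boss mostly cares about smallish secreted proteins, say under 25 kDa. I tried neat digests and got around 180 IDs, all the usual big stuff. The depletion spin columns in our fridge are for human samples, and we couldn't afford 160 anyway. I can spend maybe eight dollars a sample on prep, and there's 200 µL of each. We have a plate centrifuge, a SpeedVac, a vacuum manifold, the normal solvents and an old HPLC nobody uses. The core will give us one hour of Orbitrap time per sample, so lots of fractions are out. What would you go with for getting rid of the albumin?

I'd use acetonitrile precipitation in deep-well plates. It removes most albumin and other large proteins regardless of species, gives one fraction per cow and should fit your budget, including trypsin and cleanup. Some small proteins go down with the pellet, so pilot it first.

Mix 50 µL serum with 100 µL water, then add 225 µL acetonitrile for 60% final. Don't swap the water for PBS or digestion buffer, as added salt can bring small proteins down with the albumin. Seal, shake well, stand for 30 minutes and spin at 3,000 to 4,000 g for 30 minutes. Transfer 280 µL and SpeedVac it. Redissolve in a little 8 M urea, reduce, alkylate and dilute below 1 M with 50 mM ammonium bicarbonate. Digest overnight at about 1:50 trypsin to protein, desalt and ask the core for DIA.

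For the pilot, run pooled serum in triplicate at 55, 60 and 65% acetonitrile, since going lower leaves more albumin, and also try 0.1% TFA as the diluent. Acid can free small proteins from carriers, but may leave more albumin. Choose by the number of secreted proteins under 25 kDa measured reproducibly, because the cleanest gel lane may just have lost the most.

If coverage disappoints, try more water at the same final acetonitrile percentage to dilute the serum's own salt. Failing that, put a size-exclusion column on the old HPLC and collect one pool after albumin. That's gentler, but means buying a column and doing 160 serial runs. I'd skip 30 kDa spin filters, which clog and lose plenty of small proteins.

Tomorrow, order polypropylene deep-well plates, solvent-resistant mats, low-bind collection plates, trypsin and three C18 or polymeric desalting plates for your manifold. Price the desalting plates first, as they'll probably be the biggest expense, and use homemade StageTips if they're too dear. Balance pregnant and open cows across plates, with several pooled QCs on each.

Do warn the boss that interferon tau and most cytokines will almost certainly remain below detection, and pregnancy-associated glycoproteins are better measured by ELISA. You'll have 150 µL left per cow for that or a repeat.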